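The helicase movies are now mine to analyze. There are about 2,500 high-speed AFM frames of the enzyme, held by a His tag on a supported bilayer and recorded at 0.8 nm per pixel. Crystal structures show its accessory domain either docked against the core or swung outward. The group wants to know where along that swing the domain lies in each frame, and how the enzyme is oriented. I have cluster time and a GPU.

My first instinct is to find the best-correlating simulated image. But an enzyme held by a tag moves while the tip works down the frame, leaving the rows out of register. Since correlation counts all pixels alike, it could explain that uneven outline with a wrong domain position or an exaggerated tilt. Even a perfect tip model with tight tilt bounds leaves this problem, so I must simulate the motion.

First, I will seed molecular dynamics along the swing and cluster thousands of snapshots, aiming for RMSD below 2 Å inside clusters and above 3 Å across them.

Second, I will render those snapshots cleanly at 0.8 nm per pixel, varying location, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

Third, and most important, I will redraw each image row by row, displacing the molecule afresh from its starting pose. The Gaussian standard deviations start at 0.9 nm for translation (cap 1.2 nm), 2.5° for tilt (cap 5°) and 5° for in-plane rotation (cap 10°). White noise adds 0–0.3 nm. I will tune the jitter generously against our movies, because badly underestimating it could leave about half the labels wrong.

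Fourth, I will min–max scale at least a million images and train a vision transformer with a classifier and denoising decoder, minimizing 100 × mean squared error against clean images plus cross-entropy. That needs a few GPU-days.

Fifth, I will zero each real background, center, crop and classify. Only then will I fit the winning state's central structure to the denoised frame.

Real-data evidence is thin, so checks matter. I will test on distorted held-out trajectories and merge indistinguishable states. Denoising should retain shape, attention should land on the accessory domain, tilts should be believable, and populations should match independent measurements. I will inspect frames with high entropy, −Σp ln p, for unsampled conformations, and distrust even confident calls where distortion crosses the domain.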